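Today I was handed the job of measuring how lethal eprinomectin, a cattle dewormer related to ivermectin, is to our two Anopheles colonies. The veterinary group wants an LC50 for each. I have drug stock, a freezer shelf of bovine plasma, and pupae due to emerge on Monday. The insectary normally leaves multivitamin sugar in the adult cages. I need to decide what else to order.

I need fresh cattle blood for the meals. With ivermectin, substituting plasma lowers kill in An. dirus and raises it in An. minimus, so I have no dependable direction, let alone a correction, to borrow.

I will also replace the vitamins with 10% sucrose 48 hours after emergence. Leaving them in can inflate an ivermectin LC50, while early withdrawal avoids most of that and apparently still helps controls survive.

Neither effect is a given for eprinomectin. I will measure each colony in whole blood and compare its baseline deaths and LC50 with sucrose-only siblings.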